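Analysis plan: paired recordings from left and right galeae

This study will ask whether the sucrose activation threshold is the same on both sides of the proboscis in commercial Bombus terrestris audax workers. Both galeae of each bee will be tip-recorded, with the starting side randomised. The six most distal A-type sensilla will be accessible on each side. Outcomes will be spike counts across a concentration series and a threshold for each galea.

Only sensilla 1–3 will enter the analysis, on both sides of every bee. Sensilla 4–6 fire more to plain water, and in practice their water-evoked spikes are not separated from the main sugar neuron's by sorting.

Pairing the sides does not remove this firing from either threshold estimate. Nor will we rely on blank subtraction or a position covariate, because both require a background that is unchanged by the stimulus, and several sugars shut it down above about 10 mM.

Each retained sensillum will receive demineralised water, to measure any remaining background, and 1, 10, 100 and 1,000 mM sucrose. Contacts will last 2 s and be at least 3 min apart. Traces will be filtered at 300–2500 Hz and counted from 0.1 to 1.1 s after the contact artefact.

A mixed model will include concentration, side and their interaction, with bee as a random effect. We will test side differences in the response curve through the interaction, and define each side's threshold as the lowest concentration exceeding its own water response (post hoc p<0.05).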